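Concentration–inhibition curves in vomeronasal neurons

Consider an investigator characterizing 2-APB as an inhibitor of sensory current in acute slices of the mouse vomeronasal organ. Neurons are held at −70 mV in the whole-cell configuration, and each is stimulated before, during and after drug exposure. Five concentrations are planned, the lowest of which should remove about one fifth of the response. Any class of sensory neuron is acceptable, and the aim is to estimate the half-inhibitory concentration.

The lower end of this curve is measurable only if the control current is large. Diluted urine (1:100) activates many neurons but produces only a few picoamperes, so weak inhibition disappears into the noise. The better stimulus is 10 nM 17β-estradiol 3,17-disulfate (E1050). A responsive cell can be expected to give roughly 500 pA, of which one fifth is a readily measured 100 pA.

The cost is screening. Search the apical layer, expecting about one responder in ten at best and sometimes fewer than one in a hundred. Apply focal 5 s pulses, initially in vehicle to establish recovery time and rundown. At each drug concentration, calculate block as 1 − I(drug)/I(control) using that cell's own control, and verify recovery on washout.

The expected amplitude rests on limited evidence from genetically modified mice, so it should be checked with the local animals and pipette solution. The fitted IC50 is an apparent value, because the drug could act at several points in transduction. This stimulus does not serve for basal V2R neurons.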